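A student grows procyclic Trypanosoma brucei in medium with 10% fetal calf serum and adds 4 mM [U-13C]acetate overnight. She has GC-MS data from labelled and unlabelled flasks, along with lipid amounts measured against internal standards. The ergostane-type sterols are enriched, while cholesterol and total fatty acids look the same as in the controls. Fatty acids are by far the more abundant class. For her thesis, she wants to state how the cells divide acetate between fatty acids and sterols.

**1. How do these enrichments arise?**

Newly made lipid mixes with old lipid and lipid scavenged from serum, all containing natural 13C. Excess enrichment is therefore incorporated tracer carbon divided by total pool carbon. Fatty acids are five to ten times more abundant than sterols in these cells, so equal incorporation gives them five to ten times less excess, which can vanish into background scatter. A larger pool need not receive more acetate, because scavenging can fill it.

**2. What should she do to measure the split?**

She should first estimate each pool's excess from independent figures for incorporation and pool carbon. If it approaches the scatter among controls, she needs 14C, which has negligible natural background. The steps are as follows.

- Incubate about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. Keep glucose, threonine and leucine constant, because the split depends on metabolism.
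- Extract the lipids and transesterify them in methanol and sulfuric acid (40:1) at 80°C for an hour.
- Separate fatty acid methyl esters from sterols by thin-layer chromatography and count each band.
- Divide band dpm by the medium's dpm per nmol of total acetate, then normalise to time and cell number.

She should expect similar incorporation into both classes. This measures retained label, omitting other precursors and carbon lost along the pathway.

**3. What can she report from GC-MS?**

Plotting each sterol separately shows which ones the cells make. Labelled endogenous sterols confirm uptake, and imported cholesterol should stay unlabelled. Fatty acid enrichment is below detection. She can multiply the smallest detectable excess by pool carbon to obtain an upper bound for comparison with 14C, but she cannot derive a rate. Dilution is the likely explanation, though the evidence is indirect. Delipidated serum or longer labelling would help her check it.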